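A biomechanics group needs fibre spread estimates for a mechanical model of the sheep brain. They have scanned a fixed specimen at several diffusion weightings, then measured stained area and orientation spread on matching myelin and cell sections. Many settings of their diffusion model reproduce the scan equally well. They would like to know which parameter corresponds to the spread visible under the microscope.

A voxel's signal is a single-fibre response averaged over fibre orientations. Spreading those orientations lowers anisotropy (l=2) but conserves the spherical mean (l=0). Replacing axons with extra-axonal space lowers anisotropy too, while shifting the mean.

Write these summaries in terms of centred dispersion D and myelin density M:

y = β₀ + β₁D + β₂M + noise.

Omitting M yields the slope β₁ + β₂Cov(D,M)/Var(D). For the mean, pure dispersion gives β₁ = 0, leaving only the borrowed term. With negative covariance, spread therefore resembles axon loss.

Hence all stain densities and dispersions must enter one regression. Multiply the adjusted slope by D's 0.1th to 99.9th percentile range to obtain Δy, bootstrapping voxels for its covariance C.

A parameter step a changes the signal by approximately a times its derivative. Simulating about 20,000 plausible tissues gives that derivative's mean μ and covariance Σ at baseline β₀, so Δy ~ N(aμ, a²Σ + C). Integrate over signed a and normalise across single parameters and fraction swaps.

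Normalising forces a winner, and validation is sparse, so confirm that its predicted pattern matches Δy.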